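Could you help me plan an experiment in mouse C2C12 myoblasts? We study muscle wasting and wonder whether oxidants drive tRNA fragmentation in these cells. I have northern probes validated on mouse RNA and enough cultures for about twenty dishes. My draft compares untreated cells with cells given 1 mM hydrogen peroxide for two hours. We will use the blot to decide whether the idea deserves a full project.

Build the experiment around menadione, because peroxide could make you abandon a sound idea. In human U2OS cells, abundant halves require RNases to escape RNH1 while oxidation inhibits the RTCB ligase. Peroxide supplies only the ligase inhibition. Arsenite supplies only the escape, which the antioxidant N-acetylcysteine (NAC) fails to prevent. Menadione supplies both, and NAC abolishes its effect.

1. Center a dose and time series on 100 µM menadione for 2 hours. Laboratories disagree in their findings, so test whether the pattern transfers to mouse myoblasts.
2. Blot for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, and for precursor tRNA-Tyr fragments. Precursor fragments alone suggest that the RNases are still restrained. Weak halves alone suggest that RTCB is still working.
3. At your chosen condition, compare vehicle, 5 mM NAC, menadione, and both compounds together.
4. Repeat the rescue with a non-thiol antioxidant, as NAC can consume menadione directly.

If halves appear and both antioxidants suppress them, you have good grounds for the project.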